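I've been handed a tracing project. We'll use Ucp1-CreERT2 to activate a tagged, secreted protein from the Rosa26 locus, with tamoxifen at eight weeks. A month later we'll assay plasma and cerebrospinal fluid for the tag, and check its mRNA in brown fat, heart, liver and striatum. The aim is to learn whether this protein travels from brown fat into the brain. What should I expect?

My only evidence for the protein's origin will be the promoter that switched it on. An identifier validated in a few places can belong to quite different cells elsewhere, and their output then gets pooled with that of the intended cells. I remember that a surface profile meaning "conventional T cell" in blood can pick out regulatory-looking cells in breast tumours, possibly ones that are converting.

Here any other recombined cell becomes a second source. One lying beside the cerebrospinal fluid could make me overestimate transport, or report it where there is none.

And this driver is known to be able to recombine in a small fraction of cells in the choroid plexus, which makes that very fluid. Clean striatum and peripheral organs won't rule it out. So I may find tag even if nothing crosses from blood, though I can't predict how much. Before fixing the PCR list, I'll survey a tdTomato cross under our dosing and housing conditions, keeping the plexus intact. Then I'll test each fluorescent site for the tagged transcript. I'll name the plexus in the report, and if it's positive, confirm transport with expression delivered locally to brown fat.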